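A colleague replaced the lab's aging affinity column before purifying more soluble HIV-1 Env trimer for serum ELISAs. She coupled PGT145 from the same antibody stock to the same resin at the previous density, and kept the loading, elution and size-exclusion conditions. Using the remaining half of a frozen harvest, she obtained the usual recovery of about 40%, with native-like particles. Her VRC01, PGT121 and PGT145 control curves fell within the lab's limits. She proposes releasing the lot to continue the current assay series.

Release the lot on the checks she has already completed. They are appropriate for replacing a column with an equivalent one.

A column change deserves more investigation when it alters which molecules are collected. Env carries many variable glycans, and different antibodies can retain different subsets of the trimer. Moving between an interface antibody and an apex antibody, for instance, can shift CD4-site and V3-glycan binding even though both products look native.

Here, both columns carry PGT145, operate under the same conditions and received the same harvest. The modest recovery may well reflect selection, but that selection also produced the material used earlier in the series. Her question is whether the new lot can stand in for the old, and the control curves address that directly. Comparing several column antibodies or mapping glycans would not help with this decision.

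She should record the new column's preparation date, keep a reference aliquot and carry the normal controls on each plate. The methods should continue to describe the antigen as PGT145-purified.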